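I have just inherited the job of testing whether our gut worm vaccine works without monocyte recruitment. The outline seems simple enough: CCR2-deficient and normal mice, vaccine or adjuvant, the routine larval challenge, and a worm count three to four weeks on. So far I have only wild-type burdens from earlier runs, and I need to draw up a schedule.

First I should ask which mice will still be alive to count. These larvae tear out of the gut wall, and with 200 H. polygyrus, unvaccinated knockouts can die with intestinal bleeding on days 7–9. Vaccinated knockouts should survive and clear, so it is my control group that is exposed, and the interaction test with it.

There is little evidence on how often this happens, so I'll try a handful from our colony first. I need humane endpoints agreed with the vet, close checks on days 6–10 for weight loss, pallor, hunching and bloody faeces, and necropsies of casualties.

If any succumb, I'll take that group and matched comparators on day 5 or 6. That tells me about larval establishment and incoming cells, though nothing about expulsion.

My headline result will be vaccinated knockout minus vaccinated wild-type burden, with a confidence interval. Wild-type controls will prove infectivity. Survival goes in the same figure, and an empty group gets "unavailable", never zero. Before claiming clearance without CCR2, I'll confirm that gut monocytes are down and no live worms remain in the wall.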